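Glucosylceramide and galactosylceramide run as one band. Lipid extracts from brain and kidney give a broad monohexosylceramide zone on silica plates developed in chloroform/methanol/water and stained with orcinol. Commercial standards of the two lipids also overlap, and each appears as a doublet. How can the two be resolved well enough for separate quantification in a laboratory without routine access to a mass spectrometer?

Use borate-impregnated silica plates. Borate complexes more strongly with galactose than with glucose in these lipids, so galactosylceramide is held back and glucosylceramide runs ahead.

Dip or spray HPTLC plates with about 1% aqueous sodium tetraborate, air-dry, and activate at 110 °C for 30 to 60 minutes. Apply narrow bands and develop in a saturated tank, starting with chloroform/methanol/water at 65:25:4. If the bands run too high, reduce the methanol and water. Keep plates desiccated, and confirm separation with each standard alone and a mixture before using samples.

The doublets are normal, reflecting fatty acid hydroxylation or chain length, and may persist on borate. Assign them using standards that include hydroxylated species, then sum the bands for each lipid. Mild alkaline methanolysis followed by desalting removes most glycerolipids and gives cleaner lanes.

Quantify by orcinol densitometry against curves of both lipids on the same plate, starting around 0.2 to 2 µg. Adult brain contains so much more galactosylceramide that you will need a light loading for it and a heavy one for glucosylceramide.

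If the minor band remains uncertain, digest an aliquot with recombinant glucocerebrosidase and check that it disappears. Brain glucosylceramide may still be too scarce, in which case send samples to a facility offering HILIC LC-MS/MS, since ordinary reversed-phase methods do not separate these isomers.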